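A method that knows its target in only one guise will tell you that the other guises aren't there. Think of someone examining skin scrapings for scabies. The checklist says mites, eggs and fecal pellets, but blades chop mites and hatching breaks shells. A slide bearing only fragments can be reported as negative.

Or think of feeding a phenolic compound to plant cells. They attach sugars to it and store the products, which your assay for the original compound cannot see. With most of the pool invisible, you can even mistake an exporter for an importer. In each case, a change of form corrupts the count.

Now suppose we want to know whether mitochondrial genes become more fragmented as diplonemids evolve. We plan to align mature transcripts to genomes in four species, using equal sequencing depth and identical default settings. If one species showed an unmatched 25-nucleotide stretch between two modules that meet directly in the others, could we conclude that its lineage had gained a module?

Notice that we are again counting with a tool that accepts a limited range of forms, so whatever has been converted goes missing. The genomic sequence is our original compound, the mature RNA is its derivative, and the aligner is the assay. Identical settings won't save us if species differ in how much they convert. We could report more fragmentation where there is simply more modification.

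What you need to know about diplonemids is that A-to-I and C-to-U editing comes in dense patches, often at module ends, and varies among lineages. So go to that species' own DNA. Extend the upstream module forwards and the downstream module backwards, letting genomic A match cDNA G and genomic C match cDNA T. Check the DNA reads for variants. If editing explains the 25 bases, enlarge the neighbours and mark no module gain on your tree.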